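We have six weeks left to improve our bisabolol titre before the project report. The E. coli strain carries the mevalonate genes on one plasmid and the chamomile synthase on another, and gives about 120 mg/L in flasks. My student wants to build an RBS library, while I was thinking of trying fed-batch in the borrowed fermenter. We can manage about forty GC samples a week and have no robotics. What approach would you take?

I'd optimise in flasks for three weeks, then use the fermenter. Fed-batch is the likelier route to a several-fold gain, while forty GC samples a week would barely explore an RBS library.

1. In week one, compare 0.05, 0.1 and 0.5 mM IPTG (assuming lac-type promoters) at 25 and 30°C in triplicate. Use fresh transformants, TB with 2% glycerol and a 20% dodecane overlay, inducing at OD 0.8 and sampling at 72 hours.
2. Meanwhile, have your student build four to six designed synthase RBS variants, and add ispA if it isn't already overexpressed. If the synthase is under trc, make a T7 version first, leaving the mevalonate plasmid alone, since trc can give too little enzyme even with a strong RBS. T7 needs a DE3 host, so compare both promoters in that host. The gain depends on the enzyme and may be small for yours.
3. In weeks two and three, test these alongside the parent, with and without 10 mM mevalonate. A boost from feeding points to the upper pathway, while no boost suggests a later step.
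4. In weeks four and five, run two fed-batches with the best strain at pH 7 and 30% dissolved oxygen, keeping the overlay. Induce around OD 20 and limit the glycerol feed to avoid acetate.
5. Keep week six for repeats and writing.

Book the fermenter now, and fit in a practice run with the parent if possible. If nobody can help you operate it, or the report requires flask titres, stay with the variants and daily glycerol additions to buffered flasks. Include the parent in every batch so that gains are comparable.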